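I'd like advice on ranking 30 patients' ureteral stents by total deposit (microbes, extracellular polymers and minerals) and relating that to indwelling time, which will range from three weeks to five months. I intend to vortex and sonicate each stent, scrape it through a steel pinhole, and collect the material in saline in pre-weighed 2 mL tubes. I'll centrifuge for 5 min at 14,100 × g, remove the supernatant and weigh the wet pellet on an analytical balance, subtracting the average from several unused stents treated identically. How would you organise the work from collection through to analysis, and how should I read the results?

The balance responds to everything that sediments, plus the water it holds. Crystals, microbes and their attached matrix all count, which suits a question about total deposit. Hydrated slime weighs more per unit of solid than mineral does, so I would expect some swaps between similar stents, but deposits spanning several-fold or more should keep their broad order.

What would I see with no deposit at all? I would get residual saline and perhaps polymer shavings, which is what the unused stents measure. Each stray microlitre adds about a milligram, so I would roughly expect a few milligrams of uncertainty. That blurs nearly clean stents but is small beside visible encrustation of tens to hundreds of milligrams.

Blood clot or tissue picked up during removal could also add weight that the blanks miss. It would have to rival the deposit to change a rank, and a clot that large should be visible and mostly removable by a gentle rinse.

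I would go ahead. At removal, I would record indwelling time, stent material and dimensions, stone history, infection and visible blood. I would rinse each stent identically, keep it moist and cold, and process it promptly, using a pinhole matched to its diameter and flushing the lumen. I would pool the vortexing, sonication and scraping fractions, spinning successive portions in the same tube if needed, and inspect the stent for leftovers. Then I would aspirate consistently and weigh promptly, capped and at room temperature, with blanks in each batch.

I would report net milligrams, adjusted for surface area if sizes differ, treat values within about three standard deviations of the blank as tied, and use Spearman correlation against time. The ranking should fairly reflect recoverable wet deposit, though not bacterial load. I would expect a positive but scattered trend, remembering that stone formers encrust faster and troublesome stents may come out early.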